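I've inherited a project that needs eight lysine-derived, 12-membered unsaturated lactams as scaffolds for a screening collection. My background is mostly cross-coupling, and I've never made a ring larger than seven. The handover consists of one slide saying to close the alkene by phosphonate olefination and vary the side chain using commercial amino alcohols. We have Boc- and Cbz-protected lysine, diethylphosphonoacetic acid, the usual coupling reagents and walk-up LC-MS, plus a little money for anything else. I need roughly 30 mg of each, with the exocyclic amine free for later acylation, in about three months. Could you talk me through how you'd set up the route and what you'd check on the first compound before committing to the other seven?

I'd make one common lysine phosphonate acid, attach each amino alcohol, then oxidize and close by Horner–Wadsworth–Emmons olefination. These resemble the syringolin core, so read Pirrung's syringolin synthesis for procedures. Plain precursors often close in only 20 to 40%, so put a temporary 2,4-dimethoxybenzyl (Dmb) group on the lysine ε-nitrogen. It improves closure considerably, probably by helping the chain fold. Budget 1 mmol of precursor per target until you know your yield.

Start with Nα-Cbz-lysine, since Boc tends to close less well. Reductively aminate with 2,4-dimethoxybenzaldehyde (1.3 equivalents), acetic acid and sodium cyanoborohydride in methanol at 40 °C overnight, and collect the solid. Activate diethylphosphonoacetic acid with carbonyldiimidazole, then acylate with this imidazolide (2 equivalents) and sodium carbonate in aqueous dioxane, aiming for 15 mmol of acid. Couple each amino alcohol (1.2 equivalents) with EDC/HOBt or PyAOP/DIPEA. These phosphonates are polar, so check aqueous washes before discarding them.

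Oxidize with Dess–Martin periodinane (1.2 to 1.5 equivalents) and use the aldehyde immediately without chromatography, since it epimerizes readily. Add it over several hours to zinc triflate, TMEDA and triethylamine (2.2, 1.2 and 4 equivalents) in dry THF, finishing at 2 to 5 mM, and stir overnight at room temperature. Purify, then remove Dmb and Cbz together with 9:1 TFA/thioanisole at 50 °C for four hours. Avoid hydrogenolysis, which would also reduce your alkene. Store the salts, since free amines can add to the unsaturated lactam.

Take valinol all the way through first, including a trial acylation. Confirm the E alkene by its coupling of about 15 Hz, and check isotope spacing, since a doubly charged dimer can masquerade as monomer. Look for an epimer by NMR and LC, ideally against a sample made from the opposite valinol enantiomer. I'd commit once you isolate one isomer twice, including at full scale, in a yield that comfortably supplies 30 mg.

If dimer dominates, add more slowly at 1 mM. If aldehyde persists, try lithium chloride and DIPEA in acetonitrile. The fallback is to olefinate first and close by lactamization. Allow a month for the pilot and six weeks for the rest. Choose amino alcohols with side chains that tolerate warm TFA and with primary amines, since Dmb on that nitrogen can prevent closure, probably by crowding the aldehyde.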